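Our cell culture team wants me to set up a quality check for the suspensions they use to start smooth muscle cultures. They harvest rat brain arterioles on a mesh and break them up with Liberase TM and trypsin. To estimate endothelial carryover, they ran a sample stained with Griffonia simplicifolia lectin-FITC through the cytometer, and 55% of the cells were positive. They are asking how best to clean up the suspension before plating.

The natural first move is to pull out the lectin-positive cells and plate the rest, since this lectin stains endothelium in mouse brain. Here that would probably discard the very cells we want. After this digestion of rat arterioles, the lectin tends to bind smooth muscle and leave CD31-positive cells unlabeled, so 55% may well be our yield.

That pattern has not held in every lab, so I will first stain one aliquot with both lectin-FITC and anti-CD31-PE. Extensive overlap would rule out selecting muscle by lectin alone.

If the populations separate, I will tag CD31 and CD11b with PE antibodies, remove those cells on anti-PE beads, and collect the lectin-positive cells on anti-FITC beads. Before we adopt the routine, quantitative RT-PCR must show more Acta2 and Myh11 than in whole cortex or the PE fraction, with other lineage markers depleted.

The quality sheet will define endothelial carryover by CD31. I will not assume that the lectin behaves the same way once the cells have grown in culture.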